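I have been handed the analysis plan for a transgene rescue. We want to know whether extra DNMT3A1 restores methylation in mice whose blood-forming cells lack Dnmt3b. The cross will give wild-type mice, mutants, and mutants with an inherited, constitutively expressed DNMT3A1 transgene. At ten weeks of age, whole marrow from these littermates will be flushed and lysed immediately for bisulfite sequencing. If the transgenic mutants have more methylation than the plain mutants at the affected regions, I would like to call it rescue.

The comparison I need is transgenic mutant marrow against fresh marrow from the plain mutant littermates, and the plan already provides it.

When would fresh marrow be the wrong baseline? It misleads when the test cells have been lineage-depleted, transduced and grown in cytokines for two weeks. Dnmt3b-null mouse cells handled that way have more methylation at their hypomethylated regions even with empty vector, so a construct earns credit only above a time-matched vector culture. Perhaps culture keeps DNMT3A expression high, or perhaps the preparation and growth enrich cells that began with more methylation.

Here the transgene arrives by breeding, and every sample goes from bone to lysis buffer. There is no culture to sustain the enzyme, and no depletion or expansion in a dish to select cells. Neither explanation has anything to act on. The plain mutants have the same age and handling as the transgenic ones, so I can proceed in the usual way.

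1. I will genotype the littermates and assign them to the three groups.
2. I will collect and lyse whole marrow at ten weeks, extract the DNA, and prepare the bisulfite libraries together.
3. I will define hypomethylated regions from the plain mutants versus the wild-type mice.
4. I will score those regions in all three groups, treating each mouse as one replicate.
5. I will subtract the plain mutant mean from the transgenic mutant mean and put a confidence interval on the difference.
6. I will divide that gain by the gap between wild type and plain mutant to get the fraction restored.

I am approving the three-group design as written, and I will report a clear gain over the plain mutants as rescue by the transgene.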